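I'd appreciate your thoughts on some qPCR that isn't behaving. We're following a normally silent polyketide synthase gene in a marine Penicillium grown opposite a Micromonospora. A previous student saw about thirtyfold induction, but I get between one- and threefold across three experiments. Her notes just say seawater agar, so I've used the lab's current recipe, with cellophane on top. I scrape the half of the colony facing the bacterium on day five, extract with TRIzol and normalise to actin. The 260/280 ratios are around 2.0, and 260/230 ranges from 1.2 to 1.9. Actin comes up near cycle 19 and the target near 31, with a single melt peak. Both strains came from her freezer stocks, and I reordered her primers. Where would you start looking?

I'd start with the culture setup, especially the cellophane, which her notes don't mention. Your numbers don't suggest a failed PCR.

1. The cellophane may block contact or retain the inducer, and the seawater recipe may have changed. Ask her or check her thesis, then compare plates with and without cellophane, using both recipes if they differ. A richer recipe gives denser mycelium, which may respond weakly, possibly because each cell gets less inducer.
2. Half a colony may dilute a narrow responding zone. Take the 2 to 3 mm nearest the bacterium, with a matching margin from fungus-only plates.
3. The timing may be wrong. Micromonospora is slow, so check that it is pure and growing well, give it five to seven days' head start, and sample before contact, at contact and two days later.
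4. Genomic DNA may inflate the baseline, flattening the fold change while still giving one melt peak. Run no-RT controls, and treat with DNase if they come within about five cycles of the target.

Do the no-RT check first, since it takes an afternoon, then test cellophane and sampling zone together in triplicate. Her raw Cq values would also help, showing whether your controls are higher in expression or your co-cultures lower.

The low 260/230 is unlikely to explain this, though an extra ethanol wash helps. If induction stays absent, check primer efficiency, add a second reference gene such as beta-tubulin, and revive her earliest stocks. Also try keeping the fungus sparse on seawater agar with no added carbon or nitrogen, feeding each organism from its own small plug of medium. This may not suit your Penicillium, so check that it spreads and the gene stays silent on fungus-only plates.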